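Read "cleavage-site mutant" in a hurry, and you'll assume that the protein stays whole. But Caco-2 cells given such a mutant of the secreted protein GDF15 still release a mature-sized product, possibly cut at a neighbouring site. You could end up assigning its effects to the precursor.

You might likewise assume that mouse fibroblasts carrying large T, a viral inhibitor of p53, cannot use that damage-response regulator. Under severe, lasting damage they still induce its targets, probably because some p53 escapes restraint. Each label promises more than the intervention delivers.

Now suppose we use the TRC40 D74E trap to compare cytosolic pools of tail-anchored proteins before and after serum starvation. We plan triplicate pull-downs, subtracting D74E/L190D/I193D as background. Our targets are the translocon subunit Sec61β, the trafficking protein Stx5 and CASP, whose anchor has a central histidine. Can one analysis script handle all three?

We're defining background with something merely impaired, and any activity left in it raises the baseline. Our mutant groove corresponds to the supposedly uncut site or silenced p53. Subtract it, and CASP's pool could come out at zero or below.

Here the exception depends on the client. The aspartates lose Stx5 and Sec61β but retain or enrich histidine-bearing golgins, possibly by changing the groove's electrostatics. So sort targets by anchor residues, normalise to bait, and use empty-vector pull-downs to estimate background. Test D74E/L190K/I193K before calling any retained interaction groove-independent, but don't adopt it as a universal blank, because CASP binds that mutant too, which suggests that, unlike the charge-sensitive golgin-84, it is held outside the groove, possibly by chaperoning.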